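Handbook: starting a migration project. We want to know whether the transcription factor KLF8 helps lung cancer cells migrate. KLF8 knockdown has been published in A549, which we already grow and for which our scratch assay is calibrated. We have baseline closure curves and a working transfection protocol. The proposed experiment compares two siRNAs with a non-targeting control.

Knockdown figures come from scaling the control signal to one, however faint it is. They can therefore hide a nearly absent transcript, which KLF8 is in untreated A549. Expect siRNA there to do nothing or act off target.

1. Before ordering, download control samples from several unrelated RNA-seq studies of each candidate line. These were not selected for a KLF8 result.
2. Calculate parts per million as 1,000,000 × KLF8 value / protein-coding total. Confirm that the modestly expressed gene TBP is well detected, since shallow sequencing also produces zeros.
3. Set aside lines consistently below about one part per million. Agreement between datasets outweighs one functional paper.
4. Test our stocks by intron-spanning qPCR and a validated antibody, because stocks differ. A raw Ct in the mid-thirties, or roughly five or more cycles behind TBP, is a warning. Convincing expression under our assay conditions overrides public data.
5. Begin only where expression is clear, since siRNA needs a target. Otherwise, change lines, or overexpress KLF8 against an empty vector to ask whether it can drive migration.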